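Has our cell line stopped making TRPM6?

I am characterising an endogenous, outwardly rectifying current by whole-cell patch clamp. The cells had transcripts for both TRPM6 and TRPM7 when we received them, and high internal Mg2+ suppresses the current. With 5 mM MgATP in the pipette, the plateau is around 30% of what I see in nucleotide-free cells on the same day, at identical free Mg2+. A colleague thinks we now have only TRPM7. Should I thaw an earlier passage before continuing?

Best answer: Your result gives no reason to thaw, because it is what cells with both subunits are expected to do. Your colleague is probably thinking of overexpressed heteromers, which have been described as MgATP-insensitive. Native protection is partial, amounting to an IC50 of about 3.2 mM with TRPM6 and 1.5 mM without.

Put your concentration, in mM, into I/I0 = 1 / (1 + ([MgATP]/3.2)^1.8), where I0 is the nucleotide-free plateau. At 5 mM you get about 0.3. Without TRPM6 you would expect closer to 0.1, along with a smaller starting current. Matching free Mg2+ was right, but it does not prevent inhibition by MgATP.

These figures rest on mouse trophoblast stem cells alone, so your ratio cannot prove subunit composition. Check TRPM6 expression directly if that matters. To get your own curve, interleave several concentrations and measure at +80 mV after roughly 400 seconds.

For larger currents, drop to 1–2 mM, which should retain about 70–90%, and size future experiments from recordings made in that solution.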